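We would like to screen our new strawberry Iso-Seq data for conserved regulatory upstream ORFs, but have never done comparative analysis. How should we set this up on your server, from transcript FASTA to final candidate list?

I'd build the screen around peptide conservation across distant plant families, using a Conda environment with ORFfinder, BLAST+, DIAMOND, MAFFT and PAML. I can't confirm the server's access arrangements or quotas here, but 16 cores, 64 GB of RAM and a few hundred GB of disk is a reasonable request.

First, map the high-quality transcripts to the matching strawberry genome with minimap2, collapse redundant isoforms and check them with SQANTI3. Keep alternative leaders, and watch for truncated 5′ ends if the library wasn't cap-selected. Assign main ORFs with TransDecoder and protein homology, then extract upstream AUG-initiated ORFs of about 10 codons or more. Flag those overlapping the main ORF, and group homoeologues if your strawberry is octoploid.

Next, download RefSeq transcripts and proteins for at least 20 to 30 angiosperms spanning several orders. Find homologues of each main protein with DIAMOND, then search their leaders with your uORF peptides using tblastn. Short peptides score poorly, so turn off low-complexity filtering and start with an E-value around 1, or up to 2000 against a whole transcript database. Keep candidates with an intact, alignable uORF in at least three orders. Make codon alignments with one sequence per order and favour Ka/Ks below about 0.5, treating it as a ranking aid because short ORFs give noisy estimates.

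To catch misannotated N-termini, search the full homologous transcripts with each uORF using tblastx, counting a match as fused if it lies within the main CDS in any frame. With at least ten matching transcripts, calculate fused / (fused + separate) and set aside ratios of 0.3 or more. Stricter rules lose real regulators such as the SAMDC uORF, which has fused variants across distant lineages. Protein fragments can also score just below this rough cutoff, so flag survivors with widespread fusions as unresolved but worth testing. Inspect the surviving alignments by eye, and report coordinates, supporting reads, taxonomic range, Ka/Ks and fused fraction.

Pilot all this on a few hundred genes, checking that your cutoffs keep known cases such as SAMDC and the S1 bZIPs, and log why each candidate is dropped. The published uORFlight database and ESUCA pipeline are useful for comparison, and ESUCA is an alternative if you'd rather not script the steps yourselves.

This approach misses non-AUG uORFs and those conserved only in position, which need separate searches. To establish regulation, test your best candidates in a dual-luciferase assay with native, start codon mutant and frameshifted leaders.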